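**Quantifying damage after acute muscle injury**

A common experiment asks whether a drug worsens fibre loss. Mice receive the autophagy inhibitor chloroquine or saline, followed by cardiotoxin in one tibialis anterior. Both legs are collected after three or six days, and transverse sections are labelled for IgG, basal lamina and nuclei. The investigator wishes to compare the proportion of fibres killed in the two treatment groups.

IgG uptake records permeability, which need not be fatal. In autophagy-attenuated muscle, fibres across most of a section can take up IgG and internalise dystrophin, yet apparently recover. Neither sign establishes necrosis.

Score whole day 3 sections blind, taking the staining threshold and normal size from each group's uninjured legs. A positive fibre is *leaky* when its size and shape are normal, its nuclei are peripheral and no infiltrate surrounds it. It is *necrotic* when cells surround or invade it, typically with shrinkage or distortion. Express each class as a percentage of all fibres per animal, listing ambiguous and regenerating fibres separately. Give lesion area and necrotic density too, since true necrosis may also increase.

Next, examine the matching region at day 6. Survival leaves full-sized, IgG-negative fibres with peripheral nuclei and dystrophin at the membrane. Replacement leaves small, centrally nucleated fibres containing embryonic myosin. IgG disappears in either case.

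The evidence for this behaviour is narrow, so look for it before assuming that a drug causes it. Where all positive fibres lie within the infiltrate, conventional counting suffices.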